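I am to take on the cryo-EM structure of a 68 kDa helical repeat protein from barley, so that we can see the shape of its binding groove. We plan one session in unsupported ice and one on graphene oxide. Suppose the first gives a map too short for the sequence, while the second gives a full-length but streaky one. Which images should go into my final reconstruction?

I would be tempted to use only the graphene oxide images, but streaks suggest missing views, and more particles lying the same way won't supply them. The short map reflects only the majority of its particles. With human kinesin-binding protein, imaged with a phase plate, unsupported ice gives a truncated map even though roughly one particle in five is whole, and those particles cover the directions that graphene oxide misses. That is unproven for other proteins, but it tells me where to begin.

I'll reopen the entire unsupported stack, take out the dominant partial classes and rerun 2D classification with more classes. Using the graphene oxide averages for comparison, I'll save every sharp, complete class, however small, and check that these add scarce views. Then I'll merge the whole particles from both grids and look for better directional resolution, with the far end of the protein still clear.

Tilting sacrifices signal but can help at this size. I'll request a trial at 30–35° only if reclassification leaves gaps.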